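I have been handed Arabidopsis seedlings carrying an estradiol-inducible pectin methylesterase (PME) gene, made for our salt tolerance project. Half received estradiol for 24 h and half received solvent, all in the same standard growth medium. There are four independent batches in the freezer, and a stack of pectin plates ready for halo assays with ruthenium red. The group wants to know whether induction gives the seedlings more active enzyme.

A halo reports what the extracted enzyme can do under the conditions in the gel. Differences in enzyme amount survive extraction, while the ions that surrounded the enzyme in the wall are replaced.

That would worry me if these seedlings had been salt-treated. Salt appears to stimulate PME that is already present, so treated and control extracts can look alike on a common plate. I would then need to extract without NaCl, add salt to the gel, and examine pectin methylesterification in the walls.

But both groups sat in the same medium, and estradiol is there to drive production of more enzyme. The ordinary comparison measures just that, so I will go ahead with it.

I will extract all samples identically and load 5 µg protein per well in equal buffer volumes on unsupplemented plates, with boiled extract as a blank. After a night at 37°C, I will stain and compare induced and uninduced halo areas within each batch. Consistently larger halos after induction would mean more extractable activity.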